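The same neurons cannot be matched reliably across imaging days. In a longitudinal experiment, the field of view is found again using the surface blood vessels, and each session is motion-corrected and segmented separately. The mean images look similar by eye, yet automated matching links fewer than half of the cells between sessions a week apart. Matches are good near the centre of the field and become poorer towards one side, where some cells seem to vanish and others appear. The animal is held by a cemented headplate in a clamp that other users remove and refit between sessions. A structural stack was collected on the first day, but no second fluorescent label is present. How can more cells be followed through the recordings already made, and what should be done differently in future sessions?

The likeliest cause is a tilted imaging plane from refitting the clamp. Just one degree shifts depth by about 9 µm over 500 µm, enough to change which somata appear. Rotation or scan distortion could also spoil edge matches, but would displace cells rather than replace them.

For the existing recordings:

1. Divide each session's mean image into about 4 × 4 tiles and find each tile's best matching depth in the structural stack. A depth gradient confirms tilt, whereas lateral shifts alone indicate rotation or distortion.
2. Align sessions non-rigidly, then match with CellReg or ROICaT, checking a sample by eye.
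3. Transfer masks between sessions and re-extract traces wherever the soma is visible. This recovers quiet cells that segmentation missed.
4. Restrict comparisons to regions within about 5 µm in depth. Cells outside the plane cannot be recovered and should count as missing, not silent.

For future sessions, use a dedicated clamp or kinematic mount, and level the window using a reflected laser spot or by focusing on three points on the coverslip. Match cells at the centre and all four corners to the first day's image before recording, and save a short stack at 2 µm steps. If tilt persists, record three closely spaced planes. In new animals, a red nuclear label makes matching independent of activity.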